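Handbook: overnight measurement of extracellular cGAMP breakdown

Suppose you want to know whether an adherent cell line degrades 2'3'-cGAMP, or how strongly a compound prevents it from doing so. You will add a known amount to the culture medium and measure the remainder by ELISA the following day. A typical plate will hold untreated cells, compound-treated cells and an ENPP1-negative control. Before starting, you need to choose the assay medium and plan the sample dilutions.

Do not assume that serum will destroy the substrate. In Gibco 12676029 charcoal-stripped FBS, 100 ng/mL cGAMP remains overnight on MC38 cells with no ENPP1 or an inactive form, and on HepG2 cells whose ENPP1 is blocked. Planning for loss can mean needless starvation and off-scale readings.

1. Test every new lot, because persistence isn't established across lots or suppliers. Prepare replicate wells of DMEM with and without 10% serum, containing no cells or inhibitor. Add 100 ng/mL cGAMP and sample at zero and 20 hours at 37 °C.
2. Judge any decline against replicate scatter. If both sets are stable, approve the lot. If only the serum set declines, treat the lot as active and replace it, stripped or not. If the serum-free set also declines, troubleshoot handling and the ELISA. This tells you whether the lot is usable, without explaining why.
3. Change the cells into DMEM with 10% approved serum. Add no protective inhibitor, as it would suppress the activity being measured. This medium works, although it has no demonstrated advantage over ordinary FBS.
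4. Give test compounds 30 minutes to act, then add cGAMP to 100 ng/mL. Sample at once to get a measured baseline, and again after 20 hours at 37 °C.
5. For wells where ENPP1 is absent or fully inhibited, calculate the first dilution as input divided by curve midpoint, because nearly everything should remain. A 2 ng/mL midpoint gives 1:50.
6. Include lighter dilutions for ENPP1-positive or unfamiliar cells. Active ENPP1, including that of untreated HepG2, still degrades cGAMP in this medium.

Other cell lines need their own controls. If you raise the serum fraction, lower the dose or extend the incubation, repeat the cell-free test under those conditions, and adopt the change once it passes.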